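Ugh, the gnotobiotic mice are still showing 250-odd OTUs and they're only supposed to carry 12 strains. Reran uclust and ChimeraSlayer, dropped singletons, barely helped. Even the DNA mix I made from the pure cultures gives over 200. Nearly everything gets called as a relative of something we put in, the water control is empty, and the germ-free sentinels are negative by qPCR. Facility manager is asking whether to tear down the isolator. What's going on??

Don't tear down the isolator. This is almost certainly sequencing error and leftover chimeras being counted as OTUs. Your pure culture mix never went through a mouse and shows nearly the same inflation, the extras are relatives of your strains, and your water and sentinels are clean. Uclust is known to turn simple communities into hundreds of OTUs, ChimeraSlayer misses some chimeras, and recurring errors survive singleton removal. Don't just raise the abundance cutoff until the mix shows 12, since that could hide a scarce strain or a real contaminant in the mice.

Go back to the raw FASTQs and denoise with DADA2, starting with the DNA mix. Remove primers with cutadapt, truncate where quality falls while keeping at least 20 bases of overlap, set maxEE to 2, learn errors for each run, merge pairs and run removeBimeraDenovo. Expect roughly 12 to 30 variants, because a strain can carry several different 16S copies. If you need OTUs, UPARSE with a maximum expected error of 1 should also land much nearer 12. Then run the mice with identical settings.

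The quickest cross-check is to map quality-filtered reads to your strains' 16S sequences with VSEARCH at 97% identity. Nearly all should map, with similar small unmapped fractions in the mice and the mix. That also works for routine abundance tracking, though very close strains may be indistinguishable over your region.

If the mix is still inflated, check for untrimmed primers or spacers first. Extras that match one strain at one end and another at the other are chimeras, so repeat the PCR with about 20 to 25 cycles, a high-fidelity polymerase and a longer extension. Extras that match other libraries on the run suggest cross-contamination.

What would change my mind is an unrelated organism that recurs in the mice, is absent from the mix and persists in fresh pellets. Confirm any such hit by culture or specific qPCR, and test the chow too, since sterilised diet still contains bacterial DNA.

You can tell the manager that the control reproduces the problem outside the isolator, nothing so far indicates a breach, and the reanalysis should take about a day.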